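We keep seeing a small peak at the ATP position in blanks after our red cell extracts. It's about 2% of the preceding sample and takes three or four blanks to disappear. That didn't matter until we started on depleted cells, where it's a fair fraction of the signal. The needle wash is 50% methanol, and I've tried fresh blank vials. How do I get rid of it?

This is most likely ATP sticking to metal in the needle, seat or loop. Its phosphates bind steel, and 50% methanol does little to remove them. Change the wash to something that competes, such as 25 to 50 mM potassium phosphate at pH 7 to 8 with 5 to 10% methanol. Purge the wash line, wash for 15 to 30 seconds around each injection, and include the inside of the needle if your sampler allows. Rinse with water before shutdown or high organic. If you use MS, substitute ammonium bicarbonate.

To locate the source, follow a high sample with a run that doesn't move the injection valve. A clean trace points to the autosampler, while a peak during the gradient points to the column or its frits. An isocratic run won't make that distinction, so in that case swap in a clean column before a normal blank.

If it's the autosampler and the new wash fails, suspect a worn rotor seal or needle seat, or a badly seated fitting that traps sample. Remake the connections and replace the seal, then the seat. In a flow-through design the mobile phase already flushes the needle's interior, so these parts are especially likely.

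If it's the column, replace the guard, since residual red cell protein and iron can hold ATP there. Add about five column volumes of your strongest buffer to each run, then re-equilibrate. Check that the extracts are colourless, and spin them again before loading.

To confirm the fix, run your highest sample and three blanks. I'd aim for a first blank below 5% of your lowest depleted sample. If you can't get there, run depleted cells first, dilute normal extracts tenfold and put blanks between groups, with an inert needle and loop as the longer-term answer. Avoid subtracting a flat 2%, because carryover depends on several preceding injections, and rerun any depleted samples that closely followed normal ones.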